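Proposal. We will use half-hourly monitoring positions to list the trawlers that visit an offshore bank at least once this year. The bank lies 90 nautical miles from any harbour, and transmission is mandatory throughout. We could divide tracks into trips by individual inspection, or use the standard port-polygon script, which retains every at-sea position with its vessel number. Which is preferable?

Review. The script requires a particular signal before it accepts an event, and such requirements lose real cases that signal poorly. Electrophysiologists meet this when criteria suited to large currents would probably exclude valid recordings from tiny cells. In vessel tracks, roughly one trip in eight can lack an in-port record at one end, so duration studies must infer hidden calls from distance, speed and gap length, check landings, and extrapolate to the dock.

To do harm, though, a missed call must change the quantity reported. Yours is a list of vessels. A position on the bank belongs to the same trawler whether its trips are merged or separate, and the script keeps that position either way. Use the standard script, select positions on the bank, and list the distinct vessel numbers.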